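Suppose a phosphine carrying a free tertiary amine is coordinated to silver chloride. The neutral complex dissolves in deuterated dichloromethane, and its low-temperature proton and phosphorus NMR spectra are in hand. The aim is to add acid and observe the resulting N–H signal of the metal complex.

Labile silver lets phosphorus compete for the proton. With triflic acid, AgCl precipitation drives that competition toward phosphonium, even when cold. Retaining silver therefore requires stabilizing it in solution, which chloride apparently does by forming a phosphine-bound dichloroargentate.

Accordingly, add one equivalent of HCl at dry ice temperature and acquire at −70 °C. Bound silver splits proton-decoupled ³¹P, whereas phosphonium gives a singlet. Broadening can hide the doublet, so warm to −60 °C, then −50 °C, beyond which decomposition threatens. Only one ligand supports this window, so repeat spectra to check stability.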